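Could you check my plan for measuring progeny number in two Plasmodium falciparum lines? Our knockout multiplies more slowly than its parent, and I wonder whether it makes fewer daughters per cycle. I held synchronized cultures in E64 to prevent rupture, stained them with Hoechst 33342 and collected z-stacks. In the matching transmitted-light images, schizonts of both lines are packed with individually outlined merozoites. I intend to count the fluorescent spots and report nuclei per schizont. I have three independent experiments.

Your plan is sound, and you can count each spot as a nucleus.

Spot counts become misleading when schizonts arrest before segmentation. Plasmodium separates its chromosomes inside an intact envelope, and the last nuclear division accompanies merozoite formation, so an arrested nucleus can contain several spots. Such cells need separate counts of Giemsa nuclei and Hoechst foci. Both of your lines, however, contain individually outlined merozoites. They have finished segmenting, and each daughter has one nucleus holding one genome.

1. Code the files so that you score them without knowing the line.
2. Choose about 100 intact schizonts per line from each experiment, excluding red cells with more than one schizont.
3. Move through each stack and mark every spot once, taking care where daughters lie above one another.
4. Calculate the mean for each line in each experiment, and compare the lines with the experiments as your replicates.

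A consistently lower count in the knockout would support your idea that it makes fewer daughters per cycle.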